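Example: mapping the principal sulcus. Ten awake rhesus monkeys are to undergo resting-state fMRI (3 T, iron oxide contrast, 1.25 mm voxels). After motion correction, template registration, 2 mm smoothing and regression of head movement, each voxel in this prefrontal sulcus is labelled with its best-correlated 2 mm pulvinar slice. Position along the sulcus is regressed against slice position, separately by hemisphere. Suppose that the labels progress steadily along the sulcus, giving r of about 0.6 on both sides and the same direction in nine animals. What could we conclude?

I first wonder whether each cortical voxel could simply be picking its nearest pulvinar slice. Motion correction and registration both interpolate, and smoothing mixes neighbouring signals further. But that mixing reaches a few millimetres, while the principal sulcus is roughly 25 mm or more from the pulvinar. Movement left after regression can act over longer distances, yet it would have to favour successive slices at successive sulcal positions, on both sides in nine animals. I find that unlikely.

Next I ask what the iron oxide does besides boosting sensitivity. It suppresses signal around large vessels and causes slow drift as it clears, so some pulvinar slices could be noisier than others or carry more shared signal. That would mostly make the same slice win or lose along the whole sulcus. To explain this result, the vascular effect would need matching spatial gradients in two distant structures with different arterial supplies, and nothing here suggests that.

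Smoothing does have a side effect that I need to allow for. It makes neighbouring sulcal voxels, and neighbouring slices, resemble each other, so two or three discrete zones could look like a steady progression. It also means that a p-value treating the voxels as independent would be too optimistic. It cannot choose a consistent direction across monkeys, however. Agreement in at least nine of ten has a two-sided chance probability of about 0.02.

I would conclude that resting coupling between the principal sulcus and pulvinar is topographically ordered, bilaterally and fairly consistently across animals. Successive parts of the sulcus couple best to successive positions along the tested pulvinar axis, with a linear trend accounting for about 36% of the variance in labels. That supports a coarse functional map, while leaving open whether it is continuous or stepped, and whether it arises through direct projections or shared cortical partners.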